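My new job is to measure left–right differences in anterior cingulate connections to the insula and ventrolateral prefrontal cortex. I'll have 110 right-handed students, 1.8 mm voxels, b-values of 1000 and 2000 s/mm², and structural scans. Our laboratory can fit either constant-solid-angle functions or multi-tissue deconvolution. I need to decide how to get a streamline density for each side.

The thing I want to count passes through something far bigger. If a measurement favors whichever component is strongest, its estimate of the weaker one depends partly on the size of the competitor.

My competitors are the cingulum, forceps minor and anterior thalamic radiation, whose anterior–posterior orientations draw streamlines away from lateral targets. I'm likely to undercount on both sides, and a stray success in one hemisphere could look like striking lateralization.

I'll start with constant-solid-angle functions, since the correction hasn't been tested with multi-tissue deconvolution. If unmodified tracking gives scant lateral routes through mostly front-to-back orientations, I'll define a crossing region on each side of the template. In the coronal slice at the cingulate sulcus's anterior tip, I'll draw a horizontal line from the top of the orbitofrontal cortex to the cingulate surface. I'll build a square above it, extend that equally forward and backward into a cube, and keep the white matter.

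After aligning voxels and orientations, I'll divide each native amplitude in that region by the across-student standard deviation for its voxel and direction. Then I'll repeat anatomically constrained probabilistic tracking with the same settings, check that gains favor my two targets, and report asymmetry with and without the correction.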